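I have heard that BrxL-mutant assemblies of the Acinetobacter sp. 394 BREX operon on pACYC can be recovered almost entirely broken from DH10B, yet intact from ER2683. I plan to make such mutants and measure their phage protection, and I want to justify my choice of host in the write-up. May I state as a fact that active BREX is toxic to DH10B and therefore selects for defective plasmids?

Transform the assemblies directly into ER2683, and justify that by the recovery of intact clones, because toxicity is only a possible explanation.

To see why, follow a plasmid from reaction to colony. Let a fraction f of assembled molecules be intact, and let an intact molecule yield a colony s times as readily as a defective one. Ignoring later mutation, the intact share of colonies is fs/(fs + 1 − f). If we assume that the active system harms DH10B, s is small and defective clones dominate. That assumption is the unproven step. Poor PCR fragments or a poor assembly would make f small and give the same outcome. The contrast between hosts comes from bench experience in which f was not held equal, so the host is the best bet without being an established cause.

Either way, a colony can carry damage anywhere in the operon, so sequence several whole plasmids before interpreting protection. Write that you used ER2683 because it maintains the active system and assemblies recovered in DH10B can be inactivated, and present toxicity as a possibility.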